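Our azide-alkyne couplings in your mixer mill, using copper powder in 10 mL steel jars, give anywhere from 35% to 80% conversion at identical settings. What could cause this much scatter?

The likeliest cause is variation in the copper surface, since catalysis depends on Cu(I) from its oxide layer, which changes with lot, age and air exposure. I would check these in order:

1. The copper may differ between runs. Mix one lot well, store it in single-use portions under nitrogen, and keep any pretreatment identical.
2. The charge may be caking in the jar ends or coating the ball. Look inside halfway through and scrape down. If it is pasty, add two or three times its mass of sodium chloride.
3. Temperature may be drifting, because consecutive runs start warmer. Begin with room temperature jars and keep balls, loading and pauses constant.
4. Volatile reagents or solvent may be escaping. Inspect the gaskets and weigh the closed jars before and after milling.
5. Sampling may be misleading, as the mixture can be uneven and keeps reacting afterwards. Extract the whole charge immediately, filter off the copper and wash with aqueous EDTA.

For a quick diagnosis, run two identical jars together, then repeat with 5 mol% CuI replacing the powder. If only the powder pair disagrees, suspect the copper. If both disagree, look at mixing, seals and sampling. If both agree, look at storage and temperature between runs.

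If it is the copper, try a pair with one equivalent of sodium ascorbate, which can make the metal more active, though it may not cure the scatter. Should the powder remain erratic, switch to CuI.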